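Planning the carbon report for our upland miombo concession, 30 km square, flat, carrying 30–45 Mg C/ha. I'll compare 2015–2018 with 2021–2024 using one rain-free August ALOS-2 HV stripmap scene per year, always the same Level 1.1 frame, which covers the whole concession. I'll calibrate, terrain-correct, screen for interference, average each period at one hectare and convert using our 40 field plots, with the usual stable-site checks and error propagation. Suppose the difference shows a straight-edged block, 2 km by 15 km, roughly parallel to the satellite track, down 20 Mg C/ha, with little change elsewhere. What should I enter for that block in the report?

A straight edge along the track makes me suspect the instrument, so I should see whether any artefact could be this large. Falling from about 38 to 18 Mg C/ha implies something like 2 to 3 dB in HV, sustained across a four-scene average. Calibration and antenna pattern residuals are generally a few tenths of a decibel and vary smoothly. With one stripmap frame there is no mosaic join or ScanSAR beam boundary, and flat ground offers no terrain explanation.

Ionospheric striping deserves a thought, because at L-band in the tropics it can run nearly along track. But it produces multiple bright and dark bands that move between dates. Even if one of my four later scenes returned no power at all from the block, the mean would fall only about 1.25 dB. The disturbance would have to recur in the same place while sparing everything else. Interference has the same difficulty, and I am screening for it anyway.

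Moisture and grass fires can follow management boundaries, but these are all rain-free August scenes, and dry grass contributes little to L-band HV. Those effects should be well short of half the woody stock. Meanwhile, a track running roughly north to south lines up with plenty of surveyed boundaries, so the orientation is unremarkable for a farm block or cutting allocation.

That leaves the precision of the number. The block covers 3,000 hectares, so speckle averages away, and the regression from my 40 plots will dominate the uncertainty. Its slope error is shared across pixels and could shift the total appreciably, which the planned propagation covers, but it cannot create a rectangle.

I will enter a real aboveground loss of 20 Mg C/ha over 3,000 hectares, about 60,000 Mg C or 220,000 tonnes of CO2 equivalent, with the propagated interval. I will describe it as the change in stock between the two period means, consistent with clearing or heavy felling. I am confident enough to report it without further processing.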